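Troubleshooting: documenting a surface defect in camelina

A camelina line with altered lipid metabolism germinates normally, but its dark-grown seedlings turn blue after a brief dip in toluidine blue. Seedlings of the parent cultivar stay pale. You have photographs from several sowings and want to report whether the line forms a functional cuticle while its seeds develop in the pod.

A seedling can leak even though it was well sealed as an embryo, so these photographs cannot date the defect. Dissect out uninjured embryos that fill the seed but have not dried. Dip both genotypes, matched for stage, in 0.05% toluidine blue with 0.4% Tween 20 for one minute, then rinse five times. Staining beyond the parent's indicates an embryonic defect. Avoid young embryos: in Arabidopsis, even normal ones only start excluding dye around mid torpedo. Camelina's timing may differ, so first stain a parental age series to find when it seals.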